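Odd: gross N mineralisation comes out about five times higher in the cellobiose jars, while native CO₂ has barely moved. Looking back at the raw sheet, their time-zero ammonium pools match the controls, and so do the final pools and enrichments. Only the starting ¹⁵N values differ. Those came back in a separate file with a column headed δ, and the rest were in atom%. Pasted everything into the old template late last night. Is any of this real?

Probably not. The likeliest explanation is that δ values went into cells expecting atom%. Isotope dilution calculates gross mineralisation from the pool sizes and the fall in ¹⁵N excess, so with matching pools and final enrichments, your entire fivefold difference rests on that one file. The flat native CO₂ is consistent with little having changed.

Confirm with the lab that the column is δ¹⁵N in ‰ against air, then convert it in a fresh copy of the sheet. Calculate R = 0.0036765 × (1 + δ/1000), then atom% = 100 × R/(1 + R). As checks, 0‰ should give 0.3663 atom% and 1000‰ about 0.730. Subtract your unlabelled background, or 0.3663 if you have none, exactly once to get atom% excess. Avoid a linear shortcut, which drifts at high enrichment. If the lab can re-export everything in atom%, better still.

Then work one control and one cellobiose jar by hand. The rate is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), where M is the ammonium pool and E is atom% excess. If the pool barely changes, use (M/t) × ln(E₀/Eₜ). Since both treatments had the same starting pools, the same label dose should give nearly the same starting enrichment, and I expect the rates to come together.

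If the converted values still differ, check sample IDs, shifted rows and whether the template already applies a conversion. Next, compare them with the enrichment expected from your label dose and native ammonium, and rerun retained time-zero extracts from both treatments in one batch. If none remain, borrowing the control starting enrichment gives a provisional estimate, provided dosing and extraction timing were identical, but you would need to repeat the assay before claiming an effect.

Putting the units in every column heading and making the template flag implausible atom% values will catch this next time.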